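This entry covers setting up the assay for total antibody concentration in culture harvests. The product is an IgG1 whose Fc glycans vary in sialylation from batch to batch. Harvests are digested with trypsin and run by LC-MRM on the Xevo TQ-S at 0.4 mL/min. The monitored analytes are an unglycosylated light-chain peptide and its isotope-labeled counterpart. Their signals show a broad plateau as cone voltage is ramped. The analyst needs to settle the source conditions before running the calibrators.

1. Set desolvation heat and gas to the usual values for 0.4 mL/min, because efficient drying gives strong, steady signal. When glycopeptides are measured, these settings and capillary voltage can strip sialic acid despite a flat cone ramp, and need joint tuning against that loss. This peptide has no glycan to lose, so ordinary tuning applies.
2. Put the cone voltage in the middle of the plateau, where drift matters least, and tune capillary voltage for signal.
3. Run the calibrators and quantify from unlabeled-to-labeled area ratios, which compensate for variable ionization.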